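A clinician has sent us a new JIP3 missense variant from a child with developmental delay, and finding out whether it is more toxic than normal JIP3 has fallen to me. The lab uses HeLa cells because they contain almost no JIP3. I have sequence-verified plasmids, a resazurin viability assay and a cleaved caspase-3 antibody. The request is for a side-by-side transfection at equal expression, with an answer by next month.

Toxicity after transfection can depend on what related proteins the host already makes. HeLa cells have plenty of the paralog JIP4, and in that background even wild-type JIP3 can cause apoptosis. A simple side-by-side test could therefore make a harmful variant look ordinary. Depleting JIP4 can remove the wild-type toxicity, so it belongs in my first experiment.

1. I will confirm JIP4 abundance in our stock and, if available, measure it in the child's cells.
2. I will set up vector, wild type and variant, each with control siRNA and with JIP4 siRNA.
3. I will plate at about 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the next day.
4. After 24 hours, I will add plasmid at 1 µg/mL with Lipofectamine 2000, leave it overnight and allow 24 hours of recovery. These are starting doses, and depleted vector cells must stay healthy.
5. I will read resazurin and caspase cleavage, with parallel blots for JIP4 loss and comparable JIP3 levels.
6. I will express each result as a ratio to vector under the same siRNA, then test the construct-by-siRNA interaction over independent repeats. A second JIP4 siRNA will check specificity.

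The telling outcome is that only the variant remains toxic once JIP4 is gone. Simple loss of function should look like vector, so this would point to a toxic gain. If both constructs remain toxic, I must examine the knockdown and titrate expression before answering the clinician.

Support for this approach is limited and may not extend to our variant. Too much combined JIP activity is an unproven explanation, and altered pairing with JIP4 could contribute. I also do not know whether less plasmid would work equally well. For confirmation at natural expression, I will compare the child's cells with corrected controls and test whether lowering the variant restores their health.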